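An immunologist would naturally assume that a cell type defined by a marker can be counted by that marker. Yet one subset of Thetis cells, found in mouse lymph nodes, makes so little of the defining protein RORγt that requiring its signal excludes many real members in young animals. Other markers recover the missing cells. Any compulsory criterion loses the real cases that show it poorly.

Try this exercise.

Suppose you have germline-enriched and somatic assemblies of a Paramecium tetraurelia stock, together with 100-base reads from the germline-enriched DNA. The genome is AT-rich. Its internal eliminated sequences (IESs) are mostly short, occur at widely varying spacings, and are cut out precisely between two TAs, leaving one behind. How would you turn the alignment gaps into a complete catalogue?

The solution starts with the tempting criterion, that one TA-bounded deletion must restore the somatic sequence. Like the marker, it describes most true cases and would silently exclude the rest. Here the excluded cases are tandem IESs, separated by too few retained bases to anchor an alignment. They merge into one insertion and generally fail, so the count falls short. Unlike the dim cells, each element has the defining property in full, so keep the TA requirement and change the unit tested.

Use the single-deletion filter first, saving its failures. Separately, find pileups of read-alignment ends on the somatic assembly without requiring TA. At rejected and read-only sites, look for two nearby somatic TAs, and seek the same TAs and spacer, even a single base, inside the germline segment. Record two IESs if both are TA-bounded, both reach about 26 bp, and removing both restores the somatic sequence exactly. Chance matches are common, so confirm each split with spanning reads before finalizing the catalogue.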